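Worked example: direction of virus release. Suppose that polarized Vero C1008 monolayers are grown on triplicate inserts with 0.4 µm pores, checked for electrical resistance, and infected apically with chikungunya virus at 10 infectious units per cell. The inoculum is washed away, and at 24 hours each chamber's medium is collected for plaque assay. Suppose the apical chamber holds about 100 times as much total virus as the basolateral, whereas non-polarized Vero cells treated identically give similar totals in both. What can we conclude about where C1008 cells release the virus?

My first question is whether virus released from the basal surface could reach the lower chamber at all. Chikungunya particles are about 70 nm across, well below the 0.4 µm pores, but the membrane covers most of the basal surface and could trap or adsorb them. To create this result from equal release, it would have to hold back about 99% of the basal virus. The non-polarized Vero cells give similar totals on both sides of the same kind of insert, so I see no sign of a barrier remotely that large. Some virus may cross between those looser cells, and C1008 cells may trap a little more beneath them, so the control doesn't calibrate recovery exactly. Still, a hundredfold artefact looks unlikely.

Next I wonder about leftover inoculum, since it was applied to the side with more virus. It would have to make up nearly all of the apical titre. After washing and 24 hours of productive infection, progeny should greatly outnumber it, and the identically treated control shows no apical excess from carryover.

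I also consider whether the infection has damaged the junctions by 24 hours. A leak would let the chambers mix and pull the ratio towards equality, so it couldn't explain the asymmetry. At most, it would mean that some of the small basolateral yield began on the apical side.

I conclude that polarized C1008 cells release infectious chikungunya virus predominantly from their apical surface, with about 99% of the recovered virus in that chamber under these conditions. Because these are totals, the different chamber volumes are already accounted for. The comparison with non-polarized cells supports a link to cell polarity, although it doesn't identify the sorting mechanism or show that basolateral release is zero.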